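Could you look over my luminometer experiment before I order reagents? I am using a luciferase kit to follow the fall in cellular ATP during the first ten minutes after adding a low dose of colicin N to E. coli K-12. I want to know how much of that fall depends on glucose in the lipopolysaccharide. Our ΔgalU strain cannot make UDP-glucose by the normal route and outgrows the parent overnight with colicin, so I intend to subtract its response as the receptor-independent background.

That subtraction could erase your real signal. Blocking precursor supply can leave enough receptor for colicin to act, and ΔgalU loses potassium almost as readily as wild type. Overnight growth can overstate or understate protection during the first minutes.

Use ΔwaaF and ΔwaaG instead, since they lack transferases acting before or at the first glucose. I cannot vouch for their ATP responses, so pilot each with and without colicin at your dose for ten minutes. Keep whichever matches its untreated control. If ΔgalU responds, inspect its lipopolysaccharide before dismissing the sugar.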